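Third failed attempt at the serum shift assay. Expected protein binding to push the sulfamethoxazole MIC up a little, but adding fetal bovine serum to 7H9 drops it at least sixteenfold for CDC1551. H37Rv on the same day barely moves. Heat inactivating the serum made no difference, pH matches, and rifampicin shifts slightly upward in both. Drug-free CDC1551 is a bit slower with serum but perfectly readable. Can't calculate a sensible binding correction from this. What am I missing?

Probably vitamin B12, which serum supplies and 7H9 lacks. TB recycles methylfolate using MetH, which needs B12, and MetE, which B12 represses. CDC1551 has a truncated MetH, so B12 leaves it with neither. This is thought to trap folate in its methylated form, making sulfonamides much more potent. It also limits methionine, fitting the slower growth. H37Rv has intact MetH, and B12 survives heat inactivation.

Your serum may or may not supply enough, so test both strains in plain 7H9, with 1 µM cyanocobalamin (protected from light), and with B12 plus 1 mM L-methionine. Extend the dilutions down to about 0.03 µg/mL, with drug-free controls for each condition. A drop only in CDC1551 supports this explanation, and persistence with methionine argues against simple starvation. Complementing with intact metH should reverse the serum effect.

If B12 doesn't reproduce the drop, consider:

1. Slower growth removes a trailing endpoint. Plot full curves normalized to each medium's drug-free control. If the IC50 holds and only the tail drops, read at matched control growth with a fixed 80% cutoff.
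2. Another small molecule in serum alters folate metabolism or demand. Sulfonamide activity depends strongly on PABA and related metabolites.
3. Serum lipids or iron restriction by transferrin stress CDC1551 enough to sensitize it. Your stocks could also differ in PDIM, although rifampicin argues against general permeabilization.

To separate the last two, test both strains in plain medium, whole serum, dialyzed serum and a 3 kDa serum filtrate, all from one lot. Keep the enrichment and inoculum constant. Activity in the filtrate that is lost on dialysis indicates a small molecule. If it stays with dialyzed serum, try adding iron or using delipidated serum, though protein-bound B12 stays too. PABA rescue would show that inhibition is still on target. Confirm with a fresh CDC1551 stock.

For the correction itself, CDC1551's shift is unusable because its susceptibility changes. Measure the unbound fraction by equilibrium dialysis or ultrafiltration in both media, and use H37Rv for serum shifts. At roughly 70% bound in human plasma, sulfamethoxazole should shift little in diluted serum. Remember that 7H9 with 10% OADC or ADC already contains 0.5% albumin, so your baseline includes some binding.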